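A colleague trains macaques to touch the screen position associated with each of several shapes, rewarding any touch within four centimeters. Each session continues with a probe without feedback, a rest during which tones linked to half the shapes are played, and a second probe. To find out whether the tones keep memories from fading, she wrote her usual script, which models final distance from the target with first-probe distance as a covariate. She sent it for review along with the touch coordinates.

The script needs a different primary outcome. A monkey rewarded for touching three centimeters left of a target has no reason to correct itself, and a tone would presumably revive that learned position. If it later touches three centimeters above the target, the script sees no change, although the response has moved over four centimeters. The covariate cannot help, as it also lacks direction.

Measure the straight line between each shape's two probe touches: drift = sqrt((x2 − x1)² + (y2 − y1)²). First discard likely guesses on the initial probe and match tone and no-tone shapes on initial error. With conditions combined, verify that drift averages less than final target error in most animals. If that fails, the offsets may just be imprecise reaching, and her outcome is safer. Otherwise, compute no-tone minus tone drift for each animal and test it against zero, checking whether wild touches account for the difference.

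Keep her model as the accuracy analysis. Better sensitivity is unproven, especially in monkeys, so she should present both scores.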